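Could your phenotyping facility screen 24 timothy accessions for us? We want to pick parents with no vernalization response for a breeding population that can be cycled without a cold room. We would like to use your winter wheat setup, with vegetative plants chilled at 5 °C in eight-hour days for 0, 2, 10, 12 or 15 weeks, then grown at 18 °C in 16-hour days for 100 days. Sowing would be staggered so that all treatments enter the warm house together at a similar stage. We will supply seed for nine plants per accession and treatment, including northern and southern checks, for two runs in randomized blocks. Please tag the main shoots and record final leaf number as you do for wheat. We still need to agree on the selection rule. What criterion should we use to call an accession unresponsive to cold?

Final leaf number works in wheat because a line is nearly uniform and its main shoot eventually produces a flag leaf. I can't assume either for timothy. It outcrosses, so nine seedlings are nine genotypes, and an accession may contain some plants that head readily without cold alongside others that stay vegetative for all 100 days.

Those vegetative plants would have no final leaf number. Suppose three of nine unchilled plants head at 14 leaves, while all nine chilled plants also head at 14. My usual wheat comparison would show no response, although cold had tripled the proportion flowering. Entering the leaf count at day 100 wouldn't repair this, because that is only a lower bound. There is a similar risk within a plant, where the tagged shoot may stall or die while a later tiller heads, so I would lose a plant that you could have crossed.

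I'm less concerned about plant age or the warm house conditions, since staggered sowing and a common entry date deal with those. Sixteen hours might be marginal for the most northern material, but poor heading even after long chilling would expose that, and the checks will help. Such an accession would be unclassified, since failing equally in every treatment is no evidence of independence from cold. Fifteen weeks should be long enough to reveal a response, whereas two weeks alone could easily miss one.

I'm therefore fairly sure the rule should rest on heading among all plants that enter the warm house, with leaf number as supporting evidence. I would call an accession unresponsive if at least 16 of its 18 unchilled plants head on any shoot within 100 days, with similar results in both runs, and if 10 to 15 weeks of cold brings median heading forward by no more than about a week and saves no more than about one main shoot leaf. Plants that never head stay in that median as later than day 100. These cutoffs are practical judgments, and with 18 plants the borderline calls will be uncertain.

Because even a passing accession may carry alleles for a cold requirement, I would take your parents from the individual plants that headed promptly without chilling, and we can keep those alive for you.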